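Detergent lysis is meant to reveal how much enzyme a liposome encloses: whatever activity appears on opening was inside. In freeze-dried echogenic liposomes, however, the enclosed enzyme tPA already cleaves small peptides, although proteins cannot reach it. The intact baseline is high, and encapsulation is underestimated.

A similar surprise awaits those who cap a protein's binding site with an attached copy of its contact motif. A point mutation that ruins ordinary binding can leave the cap fully effective, probably because it is held so close. In each case, inactivity in one setting is wrongly extended to another.

**Worked case.**

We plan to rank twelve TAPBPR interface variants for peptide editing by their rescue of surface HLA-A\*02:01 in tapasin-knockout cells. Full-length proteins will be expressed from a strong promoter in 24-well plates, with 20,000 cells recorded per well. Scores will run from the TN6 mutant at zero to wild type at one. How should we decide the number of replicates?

Replication depends on the gap between controls, and this scale borrows its zero from a different assay. A molecule silenced towards one partner may act on another, especially at high concentration. Like enclosed tPA, TN6 may have a second substrate; like the cap, it is locally plentiful. The gap will shrink and poor editors may look competent, however many wells are run.

Specifically, TN6 is inactive against folded MHC-I, yet rescues effectively with its own transmembrane domain and tail, probably by chaperoning nascent chains. Move all the luminal domains onto the HLA-G transmembrane domain, which allows surface expression. In a pilot, confirm that wild type now rescues and TN6 resembles empty vector. Then set zero at empty vector, and choose replicate numbers from that pilot's gap and scatter.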